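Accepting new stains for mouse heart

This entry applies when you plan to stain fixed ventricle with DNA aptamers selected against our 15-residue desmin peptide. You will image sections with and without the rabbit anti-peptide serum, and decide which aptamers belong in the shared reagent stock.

1. Retain unblocked aptamers, because antiserum can spare a site even on so short a peptide. Real binders can escape with a PTEN peptide and rabbit serum in fixed mouse cerebellum, which warrants checking ours.
2. Bind immune and pre-immune antibodies to separate protein A beads, and wash. Incubate each with and without 3 µM peptide for an hour, to distinguish binding from stickiness.
3. Wash three times, add 1 µM aptamer for an hour, and wash three times to remove unbound DNA.
4. Elute with 0.15 M NaOH, neutralise with equimolar HCl, and quantify replicates by real-time PCR against standards. Enrichment requiring peptide and immune antibody excuses the failed block. Otherwise, verify capture and record specificity as unresolved.
5. Test recognition by staining with 250 nM aptamer premixed with 12.5 µM recombinant desmin, which should reduce signal, and by immunoblotting an aptamer pull-down. Include an unrelated aptamer in both.
6. Decide acceptance on these results, giving knockout heart most weight when available, because step 5 cannot exclude additional targets.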